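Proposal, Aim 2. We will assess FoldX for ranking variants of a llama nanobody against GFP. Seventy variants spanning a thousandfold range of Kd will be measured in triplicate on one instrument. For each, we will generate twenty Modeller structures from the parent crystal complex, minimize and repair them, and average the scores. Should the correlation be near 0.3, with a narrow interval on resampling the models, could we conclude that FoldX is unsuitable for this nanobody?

Review. Most readers will worry about noisy affinities, but ordinary triplicate error is far too small to obscure a thousandfold range. My concern is that all the replicates come through one processing route. Replicates cannot disagree about something they have in common, so an estimate may be very steady and still move a long way when the route changes. Brain imagers meet this when asking which layer of a neural network best resembles an auditory region. The answer holds across groups of listeners, yet changes with the measure of resemblance.

Your twenty models correspond to the listeners, and Modeller to the measure. The interval would leave out the builder's influence, and you might abandon a serviceable score.

A low correlation would count only against Modeller and FoldX in combination. With a conventional antibody, Rosetta models can roughly double FoldX's correlation, a gap that minimization, repair and averaging fail to close. The evidence is from one system and the cause is unsettled, so for nanobodies this is a suspicion to test. Please add about twenty Rosetta models per variant, including the parent, keeping the template and minimization unchanged. Score both ensembles, compare the correlations by bootstrapping over variants, and confirm the better combination on held-out variants before ruling on FoldX.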